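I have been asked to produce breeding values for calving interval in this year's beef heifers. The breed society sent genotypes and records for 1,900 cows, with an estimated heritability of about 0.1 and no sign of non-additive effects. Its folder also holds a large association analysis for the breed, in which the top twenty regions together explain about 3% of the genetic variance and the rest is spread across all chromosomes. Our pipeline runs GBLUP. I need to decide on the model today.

Would a random forest do better? It can when an additive trait has only about 50 QTL, particularly with records as few and noisy as these, because trees can focus on the large loci. But the top regions here explain just 3%, so this trait is plainly polygenic and offers trees little to focus on. Forests deteriorate as QTL become numerous, whereas GBLUP hardly changes. Small sample size and low heritability alone give me no reason to switch. I will fit GBLUP to the cows and rank the heifers as usual.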